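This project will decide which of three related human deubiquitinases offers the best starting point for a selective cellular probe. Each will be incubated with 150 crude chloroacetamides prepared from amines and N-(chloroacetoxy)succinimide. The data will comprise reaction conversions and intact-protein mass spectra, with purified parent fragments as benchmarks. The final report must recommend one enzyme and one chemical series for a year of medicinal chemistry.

A spectrum from a crude screen reflects everything in the reaction mixture, including any quencher. Hydroxylamine can erase one protein's signal while sparing its nearest homologue. Quenching uniformly could therefore make a tractable enzyme appear unworkable and misdirect the project.

1. **Establish tolerance first.** Each enzyme will undergo the full incubation with four additions: DMSO, hydroxylamine, an amine-free reaction with quench, and the same without. We will tabulate absolute signal, mass and adducts. The cause of signal loss is unproven, so any construct or buffer change will trigger a repeat.

2. **Assign conditions individually.** Enzymes retaining signal will receive aliquots freshly quenched at the tested concentration. Those losing signal will receive unquenched material, provided their blank is predominantly unmodified. Extensive chloroacetylation, at about 76 Da per event, will require less ester or purified products.

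3. **Generate the data.** Equal 20 µL volumes of 10 mM amine and reagent solution (two equivalents of ester, three of diisopropylethylamine), both in DMSO, will react for one hour before an LC-MS conversion check. Products at a nominal 50 µM will be held with 0.5–1 µM enzyme for 24 hours at 4 °C in 25 mM HEPES pH 7.5, 50 mM NaCl.

4. **Assess background.** Every plate will carry DMSO-only and reagent-only wells. Unquenched ester cannot exceed 50 µM × (2 − fractional conversion), but the controls will determine its real effect. Wells lacking protein signal will be recorded as missing data.

5. **Identify hits.** The expected single adduct must surpass the purified parent at matched concentration. Compounds that add more than once will be excluded.

6. **Rank within each enzyme and condition.** Differences between quenched and unquenched percentages will not count as evidence of selectivity.

7. **Make the recommendation.** It will rest on purified retests and competitive profiling in lysate, because reactivity or lipophilicity alone can raise labelling.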